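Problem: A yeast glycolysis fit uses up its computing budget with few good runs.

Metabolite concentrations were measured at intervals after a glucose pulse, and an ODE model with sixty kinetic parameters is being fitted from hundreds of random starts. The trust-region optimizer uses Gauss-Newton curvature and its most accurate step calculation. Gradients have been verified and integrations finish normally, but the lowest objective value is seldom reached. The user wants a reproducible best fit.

Likely cause: An exact subproblem solution may be tracking errors in the approximate Hessian. Even when its algebra costs nothing, it is usually less productive than a two-dimensional solution. Changing to SR1 is no dependable cure, because its negative curvature can mislead the step.

Remedy: Select the two-dimensional subspace solver, or implement it from gradient g and curvature matrix B.

1. Collect in v each parameter's distance to the bound that −g points toward. Form D = diag(√v), ĝ = Dg and H = DBD + diag(|g|).
2. Find −H⁺ĝ by SVD least squares. For indefinite H, take the eigenvector of the lowest eigenvalue instead.
3. Build an orthonormal basis Q from that vector and ĝ, keeping just one if they are parallel.
4. Minimize ĝᵀQq + ½qᵀQᵀHQq with ‖q‖ no larger than the radius, and move by DQq.
5. On crossing a bound, take whichever truncated, reflected or constrained gradient step predicts the greatest decrease.

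Verification: The benefit is not universal. Rerun the same starts under each solver, and compare near-best fits both as counts and per gradient evaluation. Restore the exact solver if it is clearly ahead.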